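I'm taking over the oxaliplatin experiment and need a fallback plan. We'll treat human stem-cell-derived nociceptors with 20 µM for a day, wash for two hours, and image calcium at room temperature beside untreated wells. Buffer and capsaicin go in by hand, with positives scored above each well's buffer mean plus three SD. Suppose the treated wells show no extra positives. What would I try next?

Before changing the biology, I should ask what I'm measuring against. My negative control is itself a manipulation, and when a control generates the readout, a working treatment can look feeble. An antibacterial coating gets too little credit in this way when compared with bare rough plastic, which removes bacteria by itself, probably because they stick.

For me, the active ingredient would be the pipetting. These neurons can become mechanically responsive after oxaliplatin, even following washout. A minority of large buffer peaks would inflate the SD and bury capsaicin responses, and I'd wrongly decide that the dose was too low.

My first move would be reanalysis, then, starting with a plot of buffer amplitudes by treatment to look for a high tail. I'll set an upper limit in advance from pooled untreated wells, between their buffer noise and unmistakable capsaicin signals. I'll rescore each well using the smaller of that limit and its own mean plus three SD. Cells that cross the limit with buffer alone will be reported separately as mechanical responders.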